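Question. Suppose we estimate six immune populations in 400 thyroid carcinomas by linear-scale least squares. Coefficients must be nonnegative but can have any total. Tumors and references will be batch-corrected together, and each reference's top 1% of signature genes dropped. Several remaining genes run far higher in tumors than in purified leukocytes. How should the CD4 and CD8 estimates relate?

Model answer. Fractions forced to sum to one can oppose each other, but these totals are free. However, two similar profiles must divide one signal, and when rivals share a supply, anything favoring one deprives the other. In DNA break labeling, natural nucleotides probably beat fluorescent ones to the same ends, so real breaks stay dark.

Here the supply is T cell signal. Squaring makes a tenfold residual count a hundredfold, so one extreme gene steers that signal toward whichever subset fits it better. The estimates may therefore anticorrelate, mimicking biological exclusion.

Reference trimming misses genes that are extreme only in tumors. If r ≤ -0.3, find each tumor's most expressed remaining signature gene, remove all of these from every tumor and the reference, and refit. Repeat until r exceeds this heuristic threshold before interpreting or merging the subsets. Since the stopping rule selects the final correlation, check the estimates against subset staining.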